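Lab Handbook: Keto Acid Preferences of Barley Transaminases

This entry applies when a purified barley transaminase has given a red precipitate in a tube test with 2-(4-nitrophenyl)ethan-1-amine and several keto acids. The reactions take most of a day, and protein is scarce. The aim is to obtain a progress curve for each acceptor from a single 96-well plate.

1. Prepare quadruplicate 200 µL reactions containing acceptor, 10 mM donor, 20 µM pyridoxal phosphate and 0.15 mg/mL enzyme in 50 mM HEPES, pH 7.5. Include blanks to measure background.
2. Seal tightly with optically clear adhesive PCR film and record a baseline.
3. **Shake film side down**, at 37 °C and 600 rpm, with liquid against the adhesive. This deposits the precipitate as a transparent layer. Left upright, wells become opaque and are only semi-quantitative.
4. Read film side up at 440 nm, averaging nine positions per well to smooth out unevenness, then invert again.
5. **Keep the original film throughout.** Changing it throws away the color collected so far.
6. Treat 0.1–1.0 mM pyruvate standards identically, allowing about 24 hours for completion so that their product concentrations are known. Fit a line and calculate product (mM) = (blank-corrected absorbance − intercept) / slope. Trust values only up to 1.0 mM.
7. Check leakage and linearity with any new film, and standard stability beyond 36 hours, because experience with this procedure is limited.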